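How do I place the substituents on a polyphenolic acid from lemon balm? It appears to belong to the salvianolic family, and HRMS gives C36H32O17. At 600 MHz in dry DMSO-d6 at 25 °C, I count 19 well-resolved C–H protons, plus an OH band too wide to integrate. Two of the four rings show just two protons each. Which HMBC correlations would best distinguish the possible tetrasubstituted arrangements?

Salvianolic-type acids in DMSO-d6 can have aromatic and oxymethine signals so broad that they are invisible, even when all the others are well resolved. Your 19 is therefore a floor, and either ring could have a third proton. Settle that before comparing arrangements, or you may fit your HMBC to the wrong skeleton. Room-temperature carbon data can miss the same sites.

Save your current spectrum, mix a few microlitres of D2O into the sample, and run it again. Look for new intensity in the aromatic and oxymethine regions, and recount using a sharp one-proton resonance as the reference. A low, wide singlet counts too.

Should any carbons or correlations still be absent, acquire HSQC and HMBC at roughly 55 °C. If the lines remain broad, try acetone-d6 or methanol-d4. The approach is only thinly documented, so keep whichever conditions reveal the most.

Your C–H and exchangeable protons must total 32, with no unpartnered couplings. At that point, assign the rings and join them by HMBC, using NOESY where correlations across an ether are missing.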